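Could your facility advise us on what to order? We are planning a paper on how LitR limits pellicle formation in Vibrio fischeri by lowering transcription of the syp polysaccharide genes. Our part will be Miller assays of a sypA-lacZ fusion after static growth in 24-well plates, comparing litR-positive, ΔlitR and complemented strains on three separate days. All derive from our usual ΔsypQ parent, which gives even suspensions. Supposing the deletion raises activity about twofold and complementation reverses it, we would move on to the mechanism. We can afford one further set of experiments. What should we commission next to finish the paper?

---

A twofold rise, repeated on three days and reversed by complementation, would persuade me that LitR affects this reporter in this parent. Complementation makes a secondary mutation unlikely, and even suspensions make the optical density normalisation credible. The obvious next purchase would be a test of LitR binding to the sypA promoter.

But the paper is about pellicles, and every measurement would come from cells unable to make a normal one. Using ΔsypQ treats polysaccharide production as a downstream output with no influence on transcription. Is that safe here? SypQ is a glycosyltransferase, and interrupting polysaccharide assembly can strand intermediates on the lipid carrier and disturb the envelope, while syp transcription is controlled through membrane sensor kinases. Static growth adds another difference. Cells in a pellicle sit crowded at the air interface, with different oxygen and autoinducer exposure from suspended cells, and LitR is itself controlled by quorum sensing.

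So the deletion that makes the assay convenient could also change the regulation being measured. A twofold effect might shrink or vanish with sypQ intact, and LitR could then be limiting pellicles through something else, such as cellulose or the adhesin LapV. I cannot say that this is more likely than not, but it is a substantial risk to the central claim, and promoter binding in vitro would not resolve it.

I would spend the remaining money on RT-qPCR of native sypA and a downstream syp gene in litR-positive, ΔlitR and complemented strains with sypQ intact, grown in the same static plates and scored for pellicles. I would extract RNA from whole wells, pellicle included, so that clumping cannot bias sampling, and run the ΔsypQ trio alongside. If repression persists with sypQ intact, the paper has its missing link. If it appears only in ΔsypQ, the claim that LitR limits pellicles by lowering syp transcription should be dropped.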